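A physical chemist who sees vortices where a surfactant is being made will naturally blame surface tension. But when concentrated acid and base feed opposite sides of a shallow well, vortices appear even with a surfactant precursor left out, possibly through buoyancy. Only the clustering of floating droplets needs the surfactant.

Stopping the feeds would hide this distinction. To isolate an ingredient's effect, one must leave the machinery that supplies it running.

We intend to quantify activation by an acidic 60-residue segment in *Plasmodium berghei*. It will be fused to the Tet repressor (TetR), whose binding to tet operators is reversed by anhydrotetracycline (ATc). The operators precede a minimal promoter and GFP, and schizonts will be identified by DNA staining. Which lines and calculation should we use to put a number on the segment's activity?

The segment cannot reach the promoter without machinery of its own, and a control that withdraws both assigns their combined effect to the segment. Here TetR corresponds to the feeds, and adding ATc to shutting off the pumps. In *P. berghei*, TetR without an activation domain can drive expression, although the mechanism is unknown. A treated-to-untreated comparison can thus make a useless segment look potent.

The chemist can score clustering separately from circulation. We have only one readout, and must separate the contributions numerically. Prepare fusion and TetR-only lines as single copies at the same locus, with identical promoters and reporter, and check for comparable protein expression. Measure untreated schizonts alongside wild type. Fold activation is (fusion − wild type)/(TetR-only − wild type), or report the simple difference between the lines if the denominator is almost zero. Attribute activity to the segment only when the fusion significantly exceeds TetR-only in independent experiments.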